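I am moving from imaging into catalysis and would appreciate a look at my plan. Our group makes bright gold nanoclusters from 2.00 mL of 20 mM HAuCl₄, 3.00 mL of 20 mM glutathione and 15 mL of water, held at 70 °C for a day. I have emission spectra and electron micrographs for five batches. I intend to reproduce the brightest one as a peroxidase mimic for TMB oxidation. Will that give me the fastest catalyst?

Brightness and core size cannot make that choice for you. All five batches formed at the mixture's natural pH of about 2, whereas growth near pH 10 should give on the order of thirty times the rate.

Reduce your water to 14.72 mL, combine it with fresh gold solution and glutathione as usual, and add 280 µL of 1 M NaOH. Verify that the pH is close to 10 before the flask goes on the heat. Stir at 500 rpm for 24 hours at 70 °C, with a small base-free reaction alongside. Wash each product into phosphate-buffered saline three times on 10 kDa filters, then filter at 0.22 µm.

Test equal amounts of gold in TMB and 1 M peroxide at about pH 3, since the readout needs acid however the clusters were grown. Rank them by the early linear rise at 652 nm, less the cluster-free blank.

This effect has not been widely replicated, and the best pH is unsettled. If you see little improvement, recheck the synthesis pH and try a range of NaOH additions.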